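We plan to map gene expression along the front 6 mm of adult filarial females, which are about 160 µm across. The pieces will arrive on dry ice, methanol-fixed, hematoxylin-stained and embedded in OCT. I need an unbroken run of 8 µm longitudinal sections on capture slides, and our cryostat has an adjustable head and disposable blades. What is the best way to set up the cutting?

Your target is nearly forty times longer than it is deep, and hidden in a much larger support. Straightening a support tells you little about what lies inside it, and with such proportions an error too small to see carries one end clear of the plane containing the other.

Adjusting the head to the block face would therefore leave any tilt of the worm intact. Of a possible 20 full-length sections, you would keep about seven at 1° and essentially none at 1.5°. Capping the block with more OCT changes nothing underneath.

Instead of trusting how the worm settled in its mold, make the cutting plane first and move the worm onto it. Section a bed of plain OCT on the chuck until it is completely flat. Lock the head angle and mark the chuck's orientation. Free the piece from its old OCT while cold, lay it in contact from end to end, add a little chilled OCT and freeze immediately. Reseat at the mark with the head retracted, equilibrate, and advance. Rehearse on a spare, where both ends should appear within a few sections of each other.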